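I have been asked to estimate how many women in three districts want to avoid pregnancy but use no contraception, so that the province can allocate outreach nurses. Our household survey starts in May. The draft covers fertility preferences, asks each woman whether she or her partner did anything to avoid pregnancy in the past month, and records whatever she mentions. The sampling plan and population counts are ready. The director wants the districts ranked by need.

My ranking depends on who gets counted as a nonuser, and this draft could put many users there. I cannot assume that women will volunteer clinic methods. Naming each method can add several points to modern prevalence, sometimes ten or so, and can double reported implant and injectable use in places. Uneven omissions could send nurses to the wrong district.

Above all, I need interviewers to describe and ask about every method not volunteered, including long-acting ones. They must ask everyone, even women who denied use or already named something.

I will keep the past month as the reference period and store spontaneous and prompted answers separately. Before fieldwork, I will define withdrawal and periodic abstinence as traditional and the rest as modern.

For each district, I will calculate weighted shares using only modern methods (M), only traditional methods (T), both (C) and neither, before and after prompting. The modern gain is ΔM + ΔC. The traditional gain is ΔT under most-effective-method coding, my primary rule, and ΔT + ΔC under any-use coding, which I will also report. In percentage points, I expect the modern gain to be larger under the first rule, and it may rival the traditional gain under the second.

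The fall in nonuse must equal ΔM + ΔC + ΔT. Cross-tabulating categories before and after will separate newly identified users from women adding a method. Then I will multiply the weighted share who want to avoid pregnancy and still report no use by each district's eligible population, and rank those totals.

Evidence on these gains is mixed, so I will pilot in all three districts and examine each method by site. Prompts might also invite overreporting. If implants or injectables jump, I will compare interviewers and ask for insertion or injection dates before anyone moves a nurse.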